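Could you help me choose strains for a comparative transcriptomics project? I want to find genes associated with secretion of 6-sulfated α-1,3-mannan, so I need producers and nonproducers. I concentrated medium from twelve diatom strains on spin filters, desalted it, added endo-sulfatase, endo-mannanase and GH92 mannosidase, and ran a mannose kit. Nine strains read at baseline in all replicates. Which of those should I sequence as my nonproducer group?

Hold the sequencing, because those nine strains are still inconclusive. Spin filters retain other polymers, and active enzymes can fail completely on such exudate. Producers could end up in your comparison group and obscure the genes you want. Reclassify all twelve first.

Load about 200 mL of filtered medium on an anion exchanger, wash with 1.35 M NaCl, elute with 2.5 M and desalt. For each new strain, collect salt steps and confirm by acid hydrolysis where the mannose-rich material emerges.

Repeat the digestion alongside a heat-inactivated control. Your three enzymes release mostly mannose-6-sulfate, so add an exo-acting mannose-6-sulfate sulfatase before using the kit, or measure reducing sugars with PAHBAH.

For any remaining negative, add equal amounts of pure mannan to the purified sample and to buffer, then digest both. A smaller gain in the sample calls for more purification. Evidence for the interference is limited, so this check matters. Only negatives with good spike recovery belong in your comparison group, labeled "not detected." They could still make differently structured mannans.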